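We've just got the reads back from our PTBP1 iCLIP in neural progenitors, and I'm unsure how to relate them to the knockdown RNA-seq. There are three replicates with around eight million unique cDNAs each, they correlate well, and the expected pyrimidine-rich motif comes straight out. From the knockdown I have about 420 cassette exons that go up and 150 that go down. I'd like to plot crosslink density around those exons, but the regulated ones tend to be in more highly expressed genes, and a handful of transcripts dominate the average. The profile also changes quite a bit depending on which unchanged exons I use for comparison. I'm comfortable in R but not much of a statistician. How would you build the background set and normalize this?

Use matched controls, and give every exon equal weight so that abundant transcripts can't dominate.

Start with cassette exons that pass the same coverage filters as your hits and are confidently unchanged, say absolute delta PSI below 0.02 to 0.05. Nonsignificance alone admits poorly measured exons. With MatchIt, select about five controls per regulated exon, matching on log gene expression, baseline PSI and exon length, separately for the up and down sets. Don't match on pyrimidine content, which is part of the signal.

Pool the replicates and extract crosslinks around both splice sites, covering 300 nt of intron and 50 nt of exon. Score each 10 nt bin as crosslinked or not, and plot the fraction of exons with a crosslink, masking positions beyond short introns or exons. As a check, divide counts by each gene's intronic crosslink density, excluding sparsely covered genes. This reflects pre-mRNA abundance better than TPM does.

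For 95% bands, bootstrap genes 1,000 times. Then repeat with different matched controls, each replicate alone and the ten most heavily crosslinked genes removed, trusting the features that persist. For a p-value, test one window chosen beforehand, such as the 100 nt upstream, by logistic regression with your matching variables as covariates.

Exons that rise on knockdown should show enrichment just upstream of the 3' splice site. The 150 that fall will be noisier, possibly with downstream enrichment.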